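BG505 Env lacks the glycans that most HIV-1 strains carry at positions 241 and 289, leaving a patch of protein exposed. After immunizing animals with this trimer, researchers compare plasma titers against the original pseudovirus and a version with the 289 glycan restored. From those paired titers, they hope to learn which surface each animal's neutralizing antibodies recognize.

Titers fall whenever a mutation disturbs binding. Restoring glycan 289 disturbs both the hole and C3/V4, so one ratio cannot distinguish them.

Therefore, divide mutant by parent ID50 for separate 241, 289 and 465 knock-ins and C3/V4 mutants, treating ratios under 0.5 as losses. Glycan 241 obstructs hole antibodies and some fusion-peptide antibodies, so that loss requires footprint confirmation. Changing 357–360 or 396 impairs both C3 classes, so combine clues. With 241 tolerated, additional glycan 339/392 dependence favors C3/V4, whereas additional 465 loss with 289 tolerated favors C3/465, although 465's selectivity remains unproven.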